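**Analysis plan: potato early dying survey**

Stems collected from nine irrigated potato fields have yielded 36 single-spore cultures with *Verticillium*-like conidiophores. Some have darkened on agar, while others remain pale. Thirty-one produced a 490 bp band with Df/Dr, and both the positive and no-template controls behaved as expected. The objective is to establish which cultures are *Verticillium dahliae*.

Species assignments will rest on ITS sequences from all 36 cultures, including the 31 positives. Potato also harbours the similar-looking *Gibellulopsis nigrescens*, which can produce this band, as can *V. isaacii* and *V. longisporum* A1/D1. Counting bands could therefore overstate *V. dahliae* without either control failing.

ITS1/ITS4 reads will be aligned with verified representatives of *G. nigrescens* and all ten *Verticillium* species, cut to the same span, and analysed in a bootstrapped tree with *Gibellulopsis* as the outgroup. Weak reads will be redone, and uncertain positions will be settled with actin sequences.

An isolate qualifies if it falls with the *V. dahliae* references and gives no 310 bp A1f/A1r band beside a successful positive control. This second test excludes *V. longisporum*, one lineage of which shares the ITS type. Pale growth will not disqualify a culture, and positives lacking sequence will remain presumptive.

The frequency of false positives is poorly established. We will check our own conditions with verified *G. nigrescens* DNA, if obtainable.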